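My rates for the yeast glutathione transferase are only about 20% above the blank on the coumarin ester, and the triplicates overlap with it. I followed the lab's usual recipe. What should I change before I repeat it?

Lower the blank first, since glutathione and alkaline buffer both cleave coumarin esters without enzyme. Try phosphate at pH 6.5 to 7 with 0.5 to 1 mM glutathione, and add the ester last from a fresh DMSO stock. The product will be dimmer, so reset the gain and match your standards.

Run one strip with buffer plus ester, the same plus glutathione, and then complete reactions at one, three and ten times your usual enzyme. Compare initial slopes. A high first well points to pH or degraded ester, and a jump in the second points to glutathione. Aim for at least three times the blank.

If more enzyme doesn't help, test the prep with CDNB or the HED thioltransferase assay. Your GST may simply be a poor esterase. If it belongs to fungal class A, where glutathione can suppress methylumbelliferyl acetate cleavage, also try 2 µM enzyme for an hour without glutathione, against its own blank.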